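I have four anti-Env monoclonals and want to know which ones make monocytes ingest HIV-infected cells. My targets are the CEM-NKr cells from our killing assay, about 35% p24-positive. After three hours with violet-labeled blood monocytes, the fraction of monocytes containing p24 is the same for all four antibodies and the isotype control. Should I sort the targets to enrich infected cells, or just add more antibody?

A monocyte can register whole-cell phagocytosis only if it can enclose the target. CEM-NKr cells are larger than monocytes and can leave even good antibodies at baseline, so neither of your fixes is likely to help.

Change to primary CD4+ T cells. Use negatively selected cells, activated with phytohemagglutinin for 48 hours, on day three or four after infection. There is no need to enrich them if 10–40% of the viable cells are p24-positive.

Give 30,000 targets 30 minutes at 37°C with 0.05–1 µg/mL antibody, followed by three hours with 90,000 violet monocytes. Wash, stain surface CD3, fix, permeabilize, and stain p24. Draw the p24 gate on wells without antibody. Your score is the percentage of violet cells that are p24-positive with the monoclonal, minus the percentage with its irrelevant isotype match. Those cells should be negative for surface CD3, or you may be counting attached targets.

Size is the probable cause rather than a proven one, and reports from different groups conflict. Keep a row of CEM-NKr alongside to see whether it holds for you.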